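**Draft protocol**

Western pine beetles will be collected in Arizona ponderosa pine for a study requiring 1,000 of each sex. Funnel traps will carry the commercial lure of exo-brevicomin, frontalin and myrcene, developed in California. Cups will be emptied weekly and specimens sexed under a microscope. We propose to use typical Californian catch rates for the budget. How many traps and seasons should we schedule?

**Comments**

The schedule assumes that an attractant keeps its power when moved between populations. Where the animals' chemistry differs, a transplanted formula may draw fewer of them, and every estimate of effort inherits the error.

If Arizona beetles differ from the Californian ones behind this lure, you will probably book too few traps. The effect on catch needs testing, but Arizona populations are now treated as a separate species, Dendroctonus barberi, and produce more endo-brevicomin. New Brunswick spruce beetles are caught several times more readily with a locally matched blend of MCOL, seudenol and terpenes than with their usual frontalin lure, probably owing to the better match. Frontalin may still be needed for your species, so settle the blend before the calendar.

1. Obtain or measure pheromone profiles for the Arizona population.
2. Build matching blends, and include versions omitting frontalin or exo-brevicomin.
3. Compare these with the commercial lure in ten randomized blocks, with host terpenes constant and traps at least 15 m apart.
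4. Divide 1,000 by the best blend's seasonal catch per trap of the scarcer sex, and schedule at least that many trap-seasons with that blend.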